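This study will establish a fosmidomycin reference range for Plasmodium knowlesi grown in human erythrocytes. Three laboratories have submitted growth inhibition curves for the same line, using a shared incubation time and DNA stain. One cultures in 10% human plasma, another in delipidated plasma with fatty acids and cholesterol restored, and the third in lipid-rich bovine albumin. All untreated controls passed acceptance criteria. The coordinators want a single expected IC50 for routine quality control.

Keep the reference ranges separate by medium. In P. falciparum, even 10% plasma blunts fosmidomycin by supplying salvageable lipid, probably geranylgeraniol, and delipidation cuts the IC50 to roughly a third. Pooling could therefore make a competent laboratory look faulty. Untreated controls miss this because salvage matters once isoprenoid synthesis is blocked.

The shift may differ in P. knowlesi, so assay whole and delipidated portions of each donor's plasma together and average log[IC50(whole)/IC50(delipidated)]. Designate no medium as salvage-free, because lipid-rich albumin contains geranylgeraniol and prenols can remain available after extraction.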